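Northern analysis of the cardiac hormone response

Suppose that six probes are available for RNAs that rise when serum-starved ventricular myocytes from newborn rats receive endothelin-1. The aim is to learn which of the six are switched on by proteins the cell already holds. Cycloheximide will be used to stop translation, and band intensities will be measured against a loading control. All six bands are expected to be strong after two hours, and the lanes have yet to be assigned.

The usual blot compares stimulated cells with and without drug at 2 h and reads equal bands as proof of an immediate early gene. That reading is unsafe. In these myocytes, cycloheximide reduces the induction of some transcripts by 20–80% at 1 h yet leaves no clear difference at 2 h, however the RNA is measured.

The blot therefore needs an early set of lanes. Prepare untreated, endothelin-only, cycloheximide-only and combined cultures for both 1 and 2 h, adding 20 μM drug 10 minutes before the hormone. Retain 2 h because some transcripts rise only then.

Read the drug-only lanes first. A transcript induced over twofold more strongly by drug than by hormone is immediate early. For the others, calculate the percentage of induction lost. A loss of 20–80% indicates a probable second phase transcript, and over 80% with no drug-only effect indicates a second phase one.

Run these eight lanes for three independent preparations, and among the remaining RNAs call immediate early only those losing under 20% from their first rise onward.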